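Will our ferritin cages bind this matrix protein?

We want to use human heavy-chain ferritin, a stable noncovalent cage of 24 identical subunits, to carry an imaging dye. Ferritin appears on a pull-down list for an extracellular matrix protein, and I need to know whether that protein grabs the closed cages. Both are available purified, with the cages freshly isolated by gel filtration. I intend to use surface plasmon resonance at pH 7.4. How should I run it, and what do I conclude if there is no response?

Run an ordinary binding experiment on the intact cages and take the result as your answer under those conditions.

Some oligomeric pull-down hits do call for more. Commercial glutathione S-transferase attached to a sensor chip binds truncated prostacyclin synthase only after a brief pH pulse has halved the immobilized signal. That is a reason to try removing subunits before rejecting a hit when binding to any form of the protein would interest you. You are asking about closed cages, though. Whatever a lone ferritin chain did, it would not tell you whether your carrier binds.

1. Amine-couple the cages under mild conditions at modest density, and record the immobilized signal. Put an unrelated protein on a neighboring channel so that you can recognize general sticking.

2. Equilibrate in your pH 7.4 running buffer until the baseline is steady. Exchange the matrix protein into the same buffer to limit refractive index jumps.

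3. Inject a rising series of matrix protein concentrations, up to about 25 µM if solubility permits. Include buffer blanks, and inject an unrelated protein separately at the same concentrations.

4. Let bound material wash off in running buffer, or inject the series consecutively without regeneration. This keeps the cages in the form you care about.

5. Subtract the reference channel and the blanks. Look for a response that grows with concentration and is absent from the controls.

If you see that response, report that the matrix protein binds assembled ferritin in vitro, and allow for it in your carrier design. Each cage presents many copies of the same surface, so several molecules can bind to one cage.

If the traces are flat, report no detectable binding to intact cages, stating the buffer and highest concentration. You do not need to explain the pull-down to answer your question, so proceed with loading the dye.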